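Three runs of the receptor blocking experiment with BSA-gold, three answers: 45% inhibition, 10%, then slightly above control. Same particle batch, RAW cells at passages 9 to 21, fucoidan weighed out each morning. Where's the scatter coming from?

I'd suspect the cells first, especially if inhibition fell as passage rose.

- RAW cells drift with passage and density, changing scavenger receptor levels. Thaw an early vial, seed consistently and stay within about five passages.
- Fucoidan is hygroscopic, and small daily weighings are unreliable. Make one 10 mg/mL stock and freeze aliquots.
- BSA-gold can aggregate in storage and settle onto cells despite blocking. Check DLS or look for a red-shifted absorbance peak, and replace it if it has changed.

To separate these, check the particles, then run early and late passages side by side with one stock (100 µg/mL, 30 minutes' preincubation) and identical serum conditions. Include poly I. If both blockers fail only in older cells, it's passage, whereas restored inhibition in both points to the weighing.

At mg/mL doses without serum, fucoidan can raise uptake of PEGylated vesicles, potentially masking blockade. Gold may differ, so if you dose that way, check protein-free PEG-gold with and without fucoidan.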